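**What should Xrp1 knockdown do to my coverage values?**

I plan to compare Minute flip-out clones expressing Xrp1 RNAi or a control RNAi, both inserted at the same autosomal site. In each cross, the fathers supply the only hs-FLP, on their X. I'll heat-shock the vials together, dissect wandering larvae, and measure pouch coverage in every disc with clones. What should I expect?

**Best answer**

Pooling whichever animals turn up raises the possibility of hidden subgroups, whose changing shares can imitate an effect. In ancient dental plaque, a shifting blend of two related bacteria looks like one species gaining virulence genes.

With Minute clones, the subgroups are normally the sexes. Males have much lower coverage, even with Xrp1 knocked down, so an excess of females can imitate rescue. That requires both sexes to enter the measurements, though. Your sons get their father's Y, have no FLP, and make no flip-out clones. Every disc you score will be female.

Go ahead without sorting the larvae. Since Xrp1 drives the loser state, expect effective knockdown to raise coverage, and read it directly against your control from the same heat shock.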